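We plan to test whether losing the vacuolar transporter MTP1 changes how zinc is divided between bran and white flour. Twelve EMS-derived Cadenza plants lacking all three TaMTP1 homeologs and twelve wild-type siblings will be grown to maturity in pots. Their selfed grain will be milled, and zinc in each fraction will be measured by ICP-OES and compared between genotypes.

Zinc toxicity makes these knockouts male- and female-sterile in unsupplemented compost, and soil with half the zinc also yields no selfed grain. Both genotypes will therefore be root-washed as seedlings and transplanted into sand and perlite (1:1 by volume). Three times weekly until maturity, they will receive 0.005 µM ZnSO₄, 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂, 0.1 µM Na₂MoO₄ and 2.5 mM MES (pH 5.8). This restores normal seed set, so all comparisons will use grain grown this way.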